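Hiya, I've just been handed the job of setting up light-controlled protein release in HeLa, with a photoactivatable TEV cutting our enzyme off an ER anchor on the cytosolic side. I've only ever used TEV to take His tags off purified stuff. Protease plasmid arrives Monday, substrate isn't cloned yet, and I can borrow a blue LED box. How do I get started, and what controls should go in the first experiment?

Start by cloning the substrate, and test it with ordinary TEV before adding light. The main new problem will be cutting in the dark, because released product accumulates.

1. Build enzyme, mCherry, TEV site and a C-terminal tail anchor such as cytochrome b5's, in that order, with about ten flexible residues either side of the site, since a crowded site can stay mostly uncut in cells. This faces the cytosol but leaves the tag on your enzyme, so check activity. Use the site variant recommended for your protease, and make an uncleavable version by changing the P1 glutamine to alanine.
2. Transfect glass-bottomed dishes or plates with protease and substrate at about 1:10, 1:3 and 1:1. Wrap them in foil and handle them under red light.
3. Illuminate the next day. Try roughly 460 nm at 1 to 5 mW/cm², 10 seconds per minute, for 15 minutes, one hour and four hours. Measure power at the cells and check that the medium doesn't warm.
4. Image the shift from ER to cytosol, and blot for the size change. Lyse straight into hot SDS buffer so cutting stops.

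Include an identical dark plate, substrate alone with and without light, the uncleavable substrate with protease and light, and constitutive TEV as your positive control.

If dark cutting is high, reduce protease DNA or expression time. If only constitutive TEV works, check protease expression, then increase illumination. If even constitutive TEV cuts poorly, try glycine just after the cut (ENLYFQ/G) followed by a charged spacer such as a FLAG tag, then recheck ER targeting and dark cutting.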